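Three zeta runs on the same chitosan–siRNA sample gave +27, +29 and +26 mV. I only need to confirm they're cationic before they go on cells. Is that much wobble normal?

Yes, that's normal. Zeta runs commonly differ by a few millivolts, and yours average +27 mV with a standard deviation of about 1.5, so the particles are clearly cationic. Go ahead with the cells.

Record the buffer and pH with the result, because chitosan loses much of its charge above about pH 6.5. A reading near neutral, or slightly negative, in medium with serum would be expected and wouldn't mean the batch had failed.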